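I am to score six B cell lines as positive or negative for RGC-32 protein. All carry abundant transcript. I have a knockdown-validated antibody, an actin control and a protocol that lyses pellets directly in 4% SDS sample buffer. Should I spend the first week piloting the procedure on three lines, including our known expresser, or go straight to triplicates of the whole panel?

Antibody specificity is the obvious concern, but the knockdown validation covers that. What bothers me more is that every negative call would rest on one way of getting protein out of cells. A detector sees only what the preparation delivers, so partial recovery leaves a rich sample positive while pushing a poor one below the threshold. Replicates simply repeat the loss.

Here I could file a weak expresser as negative three times over, with even actin bands reassuring me about loading and saying nothing of RGC-32 recovery. In B cell lines, 4% SDS does underreport this protein. Adding 300 mM NaCl reveals it in apparent negatives and strengthens it in positives, possibly by breaking ionic contacts that survive the detergent.

So the pilot comes first. I will wash each growing culture twice in cold PBS, split it into equal pellets, and lyse them with and without 300 mM NaCl, at about 50 µL per million cells. After identical sonication and heating, equal cell equivalents go on one blot. If salt reproducibly reveals or strengthens the band, all six lines get the salted buffer.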